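Can a living bacterium test as dead? It can when death is judged by a dye entering leaky cells. With a dye enhancer present, resistant E. coli given ampicillin can look killed, possibly because the drug stresses their walls enough to admit dye.

Likewise, sugar can make soil seem to decompose more slowly, as judged by carbon dioxide from its own organic matter. The microbes may simply be respiring sugar while still digesting that matter for nitrogen. Both additions appear to change the reporting of an event. That brings me to your plan.

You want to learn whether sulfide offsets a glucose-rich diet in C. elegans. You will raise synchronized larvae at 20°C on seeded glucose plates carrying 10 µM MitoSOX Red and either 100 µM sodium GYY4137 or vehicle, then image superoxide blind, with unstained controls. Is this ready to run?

Your treatment also has access to its indicator, so it could shift the reading while leaving the worm unchanged. For ampicillin or soil sugar, read GYY4137, and for dye entry or gas, read red fluorescence. You might announce a dietary rescue that never occurred.

The direction is something we know only from thin evidence: at your doses, GYY4137 can quench MitoSOX in the agar and leave worms almost dark. Please first compare dye with and without donor, both on wormless plates and in superoxide-generating buffer. Then pilot growth without dye, three M9 washes, and brief staining in darkness on donor-free 10 µM MitoSOX plates.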